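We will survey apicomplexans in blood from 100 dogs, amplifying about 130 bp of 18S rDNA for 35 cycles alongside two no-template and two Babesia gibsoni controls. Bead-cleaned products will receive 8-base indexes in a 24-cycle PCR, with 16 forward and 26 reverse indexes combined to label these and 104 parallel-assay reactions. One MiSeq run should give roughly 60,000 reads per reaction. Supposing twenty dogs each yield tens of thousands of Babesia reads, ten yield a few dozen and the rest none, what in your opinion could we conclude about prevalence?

I notice first that the positives fall into two groups about a thousandfold apart. A few dozen reads could mean a light infection, but after 35 cycles and then 24 more, I would expect even a few template copies to yield substantial product if little else competes for the primers. So I wonder where else those reads could come from.

Sixteen forward and 26 reverse indexes must label 208 reactions, so each index is shared by many samples. A single swapped or misassigned index can therefore turn a read from a strongly positive dog into a valid read for another. To give 30 to 60 reads, only about 0.1% of one strong sample's output has to arrive in the wrong place, and each negative dog will probably share an index with several strong positives. Cross-talk of roughly that size is plausible with combinatorial indexing, even on a MiSeq. Trace carryover of amplicons or index primers before the second PCR could do the same.

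Would the controls settle it? Two clean no-template reactions would help only a little, since most uninfected dogs also have no reads, and leakage depends on which indexes are shared. The 208 unused combinations are more informative. I would demultiplex those too, looking for similar Babesia counts, and check whether each weak dog's sequence matches a strong index-sharing sample or the B. gibsoni control. Neither process could plausibly create twenty samples with tens of thousands of reads each.

I would therefore report 20% detectable Babesia prevalence in the sampled dogs, with a 95% interval of roughly 13–29%, and list the other ten as unresolved and probably artefactual. The data do not support 30%. I would retest those ten from fresh blood extracts by Babesia-specific qPCR, count only those confirmed, and use unique dual indexes in future runs.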